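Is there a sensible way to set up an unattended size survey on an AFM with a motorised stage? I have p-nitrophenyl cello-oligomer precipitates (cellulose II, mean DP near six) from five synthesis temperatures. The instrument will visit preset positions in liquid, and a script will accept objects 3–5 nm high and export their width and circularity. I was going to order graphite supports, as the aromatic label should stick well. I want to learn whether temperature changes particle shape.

Order mica instead. Your height filter would accept this material on either surface, since it stands roughly 4 nm high on both. On graphite, however, it shows up as soft circles with tracking artefacts, while on mica it shows up as rigid sheets. The script could return thousands of convincing circularity values that reflect the support, and you might blame the synthesis for them. More images would not remove that bias.

Treat all five products identically. Suspend each in water at about 4 mg/mL, and distribute 60 µL on about 1 cm² of untreated mica that you have just cleaved. Allow 16 hours of air-drying at room temperature. Follow with a deionised water rinse, then clear the droplets with a light carbon dioxide stream. Apply a hydrophobic rim, such as nail polish, and wait until it sets. After mounting, add about 220 µL of 50 mM sodium acetate, pH 5.0, and make sure the sample stays wet throughout the run.

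Program low-force tapping with a cantilever near 0.25 N/m and a tip radius near 5 nm, because harder contact can shift the sheets. Save both scan directions and schedule repeat scans, so that you can reject outlines that disagree or move. Save phase too, but do not let it decide what counts as rigid, because adhesion contributes to it.

The script should measure only isolated sheets, with several profiles apiece. Overlapping aggregates can reach tens of nanometres and must be excluded. If they dominate, cut the loading by the same factor throughout. Expect a thickness of about 0.5 nm × DP plus a small label contribution, and flag objects of 8–10 nm as possible double sheets or longer chains.

The evidence on supports is thin, so inspect some fields yourself before automating. Nobody has established what drying does here, so label the output as dimensions of mica-bound, dried and rehydrated particles.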